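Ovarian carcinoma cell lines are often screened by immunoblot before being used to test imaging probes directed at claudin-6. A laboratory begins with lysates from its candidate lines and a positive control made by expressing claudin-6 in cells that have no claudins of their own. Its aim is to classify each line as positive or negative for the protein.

Inspect each lane from roughly 15 to 250 kDa before calling a line negative. Although endogenous claudins often migrate as monomers, some form assemblies that withstand SDS and appear far above a transfected control. Scoring only at the control's height can therefore misclassify an expressing line. Whether this happens must be checked for each cell type. Run the line beside its own knockout, or compare two independent knockdowns with a non-silencing control. Count a band of any mass if depletion reduces it, and regard one that survives effective depletion as probably nonspecific.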